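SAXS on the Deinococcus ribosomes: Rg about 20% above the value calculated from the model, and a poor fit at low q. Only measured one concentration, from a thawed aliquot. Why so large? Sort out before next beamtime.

My best bet is some aggregation from freezing and thawing, since a few percent of clumps can inflate Rg and spoil low q. I'll look for a Guinier upturn and a P(r) tail beyond about 270 Å, then compare fresh and thawed material by DLS.

Next come concentration-dependent association, which should fade on dilution, and 100S dimers. Deinococcus has the long hibernation factor HPF, so even purified log-phase 70S might pair up. I'll rerun the final SAXS stock on a gradient. If 100S shows, an earlier harvest may not be enough, and I'd use an hpf deletion strain. If the sample is clean, I'll recheck buffer subtraction and whether the model lacks flexible stalks or hydration, though those are unlikely to explain 20%.

For beamtime, I'll bring fresh ribosomes and request SEC-SAXS on Superose 6. Failing that, I'll spin for 10 minutes at 20,000 g and measure 0.25, 0.5, 1 and 2 mg/mL against dialysis buffer, comparing frames for radiation damage.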